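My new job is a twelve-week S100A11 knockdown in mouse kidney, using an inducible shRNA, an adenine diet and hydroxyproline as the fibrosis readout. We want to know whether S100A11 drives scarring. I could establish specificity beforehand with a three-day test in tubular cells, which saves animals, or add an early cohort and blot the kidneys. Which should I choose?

I'd be asking days in a dish to vouch for months in an organ. If a related protein slips away only under prolonged depletion, the quick test will look clean, and I'll mistake a double loss for a single one.

Liver gives me reason to wonder. There, sustained S100A11 knockdown can lower S100A10 protein despite normal mRNA and a clean culture result. Less S100A10 means less liver fibrosis, so I might overcredit S100A11. I can't assume any of that for kidney, especially as labs conflict over S100A10's effect on liver fat.

I'll take the early cohort and look. That means about eight treated mice and eight controls at one month, with paralog-specific blots and RT-qPCR for both genes on the same kidneys, repeated at week twelve. If S100A10 drops, I'll add an S100A10-only knockdown to learn what it does to scarring here.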